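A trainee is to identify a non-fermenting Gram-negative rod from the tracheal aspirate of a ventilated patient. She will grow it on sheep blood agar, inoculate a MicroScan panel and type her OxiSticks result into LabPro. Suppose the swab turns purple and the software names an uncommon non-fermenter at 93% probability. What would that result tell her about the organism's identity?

**Question 1. Would 93% be enough to report the name?**

It would not be enough yet. The percentage describes a biotype code that includes her oxidase entry, and it takes that entry on trust. *Stenotrophomonas maltophilia* is plausible in this specimen, and some isolates of it read positive with OxiSticks. That single positive can make LabPro report another non-fermenter, even at high probability.

She should derive two biotypes from the same wells, one with oxidase positive and one with it negative, and look up each in LabPro or the Biotype Lookup Tool.

**Question 2. If the negative version gives *S. maltophilia*, has she found the right answer?**

She has shown only that the name depends on the entry. Choosing the version she finds more believable would be fitting the data to her expectation, and another panel with the same entry would leave the question open.

She needs a fresh culture, tested with OxiSticks and a second product, such as Bactident, in one sitting. Positive and negative controls go alongside, and each test is read blind at its manufacturer's specified time. Some isolates that are positive with OxiSticks retest negative with Bactident. The products probably differ, but lot, culture condition and technique can also change between tests, which is why she repeats the original too.

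**Question 3. How should she act on the paired readings?**

She records both, whatever they are. Two negatives point to the conditions of her first test, so she uses the oxidase-negative biotype, with 85% or more counting as high probability.

One negative makes that biotype's name provisional, and a disagreement that repeats points to the product or lot. Two positives suggest a real reaction or a culture effect common to both tests. For either of these outcomes, she confirms the species another way, such as MALDI-TOF, and reports the confirmed name.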